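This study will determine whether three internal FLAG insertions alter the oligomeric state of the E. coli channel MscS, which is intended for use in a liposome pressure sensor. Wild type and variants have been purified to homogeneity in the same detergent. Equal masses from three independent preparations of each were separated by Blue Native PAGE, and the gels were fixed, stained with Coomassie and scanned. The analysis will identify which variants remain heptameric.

Oligomeric state will be read directly from the gels. A missing complex can mislead when detection relies on antibodies, because an insertion or an adjacent subunit may prevent binding in one assembly state. Here the protein is pure and directly stained, so visibility does not depend on epitope access. No antibody comparison or functional assay is needed to interpret these bands.

Each lane will be background-corrected and compared with wild type on the same gel. The wild-type heptamer will serve as the main size reference, since bound detergent and dye make soluble markers approximate. Within the linear range of the stain, heptamer intensity will be divided by total protein intensity in the lane. We will report this approximate share for each preparation, together with the mean and range, and note any material retained in the wells.

Variants matching wild type will be classed as heptameric. Reproducible replacement of that band by smaller species will be reported as reduced heptamer formation or stability under these purification and electrophoresis conditions.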